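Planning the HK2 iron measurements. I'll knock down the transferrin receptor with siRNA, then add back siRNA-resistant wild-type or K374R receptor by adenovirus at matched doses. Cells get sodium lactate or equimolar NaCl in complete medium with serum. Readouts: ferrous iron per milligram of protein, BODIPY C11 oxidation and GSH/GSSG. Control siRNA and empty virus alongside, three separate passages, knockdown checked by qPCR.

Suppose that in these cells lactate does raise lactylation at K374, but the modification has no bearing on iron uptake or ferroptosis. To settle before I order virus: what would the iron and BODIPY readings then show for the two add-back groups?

Let's follow a cell through. Its own receptor dwindles over a few days, the viral copy takes over, and that copy cycles between surface and endosome many times an hour. Lactate then marks the wild type at K374 but cannot mark the mutant there. If the mark does nothing, both cells keep importing iron alike.

Could arginine itself damage the receptor and mimic a lactylation effect? It would have to cut surface expression or binding substantially. However, it keeps the positive charge, and residue 374 lies in the apical domain, away from the main transferrin contacts on the helical and protease-like domains. A large defect is unlikely, and we would expect it to show in the NaCl arm too.

We should also ask what the cell is feeding on. If the serum is bovine, its transferrin binds the human receptor poorly, so rescue over empty virus could be modest. That narrows our window equally for both constructs without creating a difference between them. Meanwhile, lactate is also a fuel that shifts redox balance, but both groups experience that too.

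So we would expect wild-type and K374R add-backs to give essentially the same ferrous iron and BODIPY C11 oxidation, in NaCl and in lactate. If lactate moves either reading by another route, it should move both groups together, with no genotype-by-lactate interaction. We can order the virus, and use rescue over empty virus to confirm that the readouts respond to the receptor.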